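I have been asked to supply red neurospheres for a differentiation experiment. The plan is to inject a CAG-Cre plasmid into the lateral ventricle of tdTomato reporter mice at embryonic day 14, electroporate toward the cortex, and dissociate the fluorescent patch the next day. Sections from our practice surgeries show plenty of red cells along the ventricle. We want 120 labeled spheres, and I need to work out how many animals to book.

My first question is whether the cells that take up the plasmid are the ones that make spheres. In the adult lateral ventricle, they essentially are not. Electroporation there mostly labels the ependymal layer, and the labeled cells form only tiny, short-lived clusters. For adults, I would give tamoxifen to GFAP-CreERT2 reporter mice.

But these are day 14 embryos. Their ventricles are lined by dividing radial glia, which take up plasmid readily and also form spheres. No mature ependymal layer exists yet, so I can follow the plan as written.

I will set a minimum sphere diameter, culture each embryo's patch separately, and count after about a week. Red spheres divided by total spheres gives the labeled fraction, p. The number of successfully electroporated embryos I need is 120 divided by (p × spheres per embryo). I will convert that to pregnant females using our usual litter size and surgical success rate, and passage a few red spheres as a routine check of self-renewal. I can book the first litter now.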